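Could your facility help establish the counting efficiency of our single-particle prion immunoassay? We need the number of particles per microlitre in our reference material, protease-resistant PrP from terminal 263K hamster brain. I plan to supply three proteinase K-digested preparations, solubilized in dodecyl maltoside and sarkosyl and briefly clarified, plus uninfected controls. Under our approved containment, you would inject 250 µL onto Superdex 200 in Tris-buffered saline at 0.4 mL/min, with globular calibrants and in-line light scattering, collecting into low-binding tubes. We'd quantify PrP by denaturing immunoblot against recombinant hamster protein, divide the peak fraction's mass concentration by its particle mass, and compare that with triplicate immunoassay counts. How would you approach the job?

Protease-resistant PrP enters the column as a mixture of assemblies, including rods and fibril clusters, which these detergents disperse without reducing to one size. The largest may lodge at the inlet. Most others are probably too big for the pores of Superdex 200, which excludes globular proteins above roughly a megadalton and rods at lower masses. They should emerge at the void, but only if they pass through without sticking. Is that likely in plain Tris-buffered saline? Large particles outrun the injected detergent, exposing lipid anchors and hydrophobic surfaces to the matrix. If they adsorb, the micelles following behind could lift them off and carry them out late, roughly where albumin elutes. The calibrants would then label large multimers as dimers or trimers.

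Light scattering could seem to agree, because abundant micelles would dominate the signal in that fraction. The blot would still measure PrP correctly, and the uninfected controls would check digestion, but dividing by a micelle-sized mass could inflate particle number tenfold or more. Your immunoassay would look far less efficient than it is, in all three preparations. Laboratories differ on these particles' size and behaviour, so this needs checking on your material.

I would make two changes within your containment. First, take particle mass from velocity sedimentation of both the load and the peak fraction, in detergent-containing gradients beside size standards. Second, repeat the column with both detergents in the running buffer, where a shift toward the void would suggest retention. If the methods disagree, I would use the sedimentation result and report counting efficiency as an approximate range.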